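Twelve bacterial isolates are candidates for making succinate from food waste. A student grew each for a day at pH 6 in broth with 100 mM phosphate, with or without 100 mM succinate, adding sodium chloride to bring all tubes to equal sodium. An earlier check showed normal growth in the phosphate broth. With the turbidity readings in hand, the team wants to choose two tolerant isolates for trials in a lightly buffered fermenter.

**1. Can these readings settle the shortlist?**

They cannot, because every succinate tube also contained strong buffer. Phosphate that does no harm by itself can make a tolerated acid look severely inhibitory, and the earlier check could never reveal that. The team might discard its best candidate. How widely this happens across strains is poorly known, so each needs checking.

**2. Doesn't equal sodium make the comparison fair?**

It leaves ionic strength, one possible cause, unequal. Use I = ½Σcz², summing molar concentration times squared charge over all ions. At pH 6, 100 mM sodium succinate contributes about 0.25 M, more than sodium chloride with the same sodium. Extra salt may itself increase inhibition, so put it in separate controls matched for ionic strength.

**3. What should decide the choice?**

Retest with and without succinate at 0, 10, 50 and 100 mM phosphate, using three independent cultures and no top-up. Divide blank-corrected turbidity by the succinate-free value at the same phosphate level. Rank isolates at the weakest level holding pH within 0.2–0.3 units, and check neighbouring levels. If rankings differ, report each with final pH and confirm the leaders in the fermenter's medium.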